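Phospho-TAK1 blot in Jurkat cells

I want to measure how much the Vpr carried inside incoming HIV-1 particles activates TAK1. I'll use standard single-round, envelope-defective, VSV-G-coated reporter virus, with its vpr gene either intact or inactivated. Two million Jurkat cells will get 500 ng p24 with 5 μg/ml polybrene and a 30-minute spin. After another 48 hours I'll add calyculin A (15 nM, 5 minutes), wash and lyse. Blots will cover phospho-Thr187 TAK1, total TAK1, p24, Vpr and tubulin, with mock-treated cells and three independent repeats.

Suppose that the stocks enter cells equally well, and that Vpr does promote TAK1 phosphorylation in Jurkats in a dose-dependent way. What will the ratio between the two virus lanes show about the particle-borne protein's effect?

The 48-hour wait is the decisive detail. A single-round virus cannot spread, but it still reverse-transcribes, integrates and expresses its genes, generally within about a day. Could the delivered genome be responsible for the signal? Responses to viral nucleic acid should be broadly shared by both stocks, but only the vpr-intact provirus makes new Vpr. By harvest, that supply will probably far exceed the incoming protein, which has had two days to be degraded and diluted by division.

Given the dose dependence, expect a higher phospho-TAK1/total TAK1 ratio with intact vpr, probably driven mostly by newly made protein. It cannot tell you the particle-borne contribution. Equal entry doesn't help, and the Vpr blot cannot distinguish the two sources.

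Instead, compare vpr-inactivated reporter particles made with or without Vpr supplied separately in the producer cells, so that their genomes are identical. Harvest within the first few hours, keeping calyculin treatment matched. A difference that persists with a reverse transcriptase inhibitor can then be attributed to incoming Vpr.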